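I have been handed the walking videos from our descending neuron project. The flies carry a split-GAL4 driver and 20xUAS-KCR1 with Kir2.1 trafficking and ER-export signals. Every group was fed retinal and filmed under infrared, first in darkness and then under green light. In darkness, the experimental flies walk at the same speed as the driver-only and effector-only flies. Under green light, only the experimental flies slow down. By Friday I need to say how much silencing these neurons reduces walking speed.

Can I use the dark period as my reference? Strong expression of an inhibitory opsin with these signals sometimes impairs behavior before activation, which would make the light effect look too small. That would show up as retinal-fed, unlit flies differing from their genetic controls, and I would then exclude stray light before lowering expression. Mine match both controls, and 20xUAS is the normal starting point for KCR1 anyway. I will keep the line, calculate each fly's change in speed from dark to light, and compare those changes across genotypes.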